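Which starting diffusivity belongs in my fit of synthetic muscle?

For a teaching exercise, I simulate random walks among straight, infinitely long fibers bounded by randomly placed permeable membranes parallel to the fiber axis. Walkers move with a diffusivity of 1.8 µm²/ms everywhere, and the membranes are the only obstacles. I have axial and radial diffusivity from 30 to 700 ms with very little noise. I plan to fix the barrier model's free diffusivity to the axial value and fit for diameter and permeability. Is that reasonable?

Yes, go ahead with that plan.

Equating the free diffusivity D0 with axial diffusivity causes trouble when the two differ. In living leg muscle, the D0 that fits the radial curve appears to be roughly a tenth below the axial value. Using the larger number there makes the membranes seem to restrict water more than they do, which reduces fitted diameter and increases fitted permeability.

Your walkers have the same diffusivity everywhere, and nothing obstructs them along the fibers. Axial diffusivity therefore equals D0 by construction, apart from sampling noise. Scaling it down would introduce an error and inflate your diameters.

You can run the fit in the ordinary way.

1. Confirm that axial diffusivity is flat over time and agrees with 1.8 µm²/ms. A clear disagreement would point to a problem in the code or the units.
2. Fix D0 at that value.
3. Fit the random permeable barrier model to the radial curve by least squares, leaving the time scale τ and membrane density ζ free to take any positive values.
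4. Repeat from several starting points and inspect the residuals. Different τ and ζ pairs can draw similar curves, so make sure the optimizer settles in the same place.
5. Calculate diameter as a = 2√(D0·τ)/ζ. With D0 in µm²/ms and τ in ms, the answer is in micrometers.
6. Calculate permeability as κ = √(D0/(4τ)), and multiply by 1,000 to convert from µm/ms to µm/s.
7. Rerun the simulation with new random seeds to estimate the uncertainty in both quantities.

Finally, have your students compare the estimates with the geometry and permeability you programmed. The model's diameter corresponds to four divided by the membrane surface-to-volume ratio, with both faces of each membrane counted, so use that definition for the true value too.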